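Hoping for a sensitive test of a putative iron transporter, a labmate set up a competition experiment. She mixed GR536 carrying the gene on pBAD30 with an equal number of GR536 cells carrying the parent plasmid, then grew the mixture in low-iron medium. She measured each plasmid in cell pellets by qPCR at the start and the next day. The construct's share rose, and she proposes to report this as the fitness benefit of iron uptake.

A rising share can mean that the competitor is dying. Intact pBAD30 promotes lysis by the ϕ80 prophage in GR536, whereas a disrupted cloning site lessens it. The construct could therefore take over whatever its insert encodes, and two qPCR time points would not show why.

She should first grow each competitor separately, along with plasmid-free cells and cells carrying an inactive transporter, in both low and sufficient iron. Optical density taken every six minutes or so and plotted linearly can expose a collapse below about 0.25. Plaque assays on supernatants from that period, with parallel viable counts, will show whether phage release accompanies cell loss. If the parent plasmid alone causes trouble, especially with sufficient iron, it is an unsuitable competitor.

She should then compete the candidate against the inactive version, after confirming that the latter grows like plasmid-free cells. Excising the host's resistance cassettes with FLP also reduces lysis, but leaves the prophage, so the curves need rechecking. Only an advantage specific to low iron supports complementation, and iron uptake itself must still be measured.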